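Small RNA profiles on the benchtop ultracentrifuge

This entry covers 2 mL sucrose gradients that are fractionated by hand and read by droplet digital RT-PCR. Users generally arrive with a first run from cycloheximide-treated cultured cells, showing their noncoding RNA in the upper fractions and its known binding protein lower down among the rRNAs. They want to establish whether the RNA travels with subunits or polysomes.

1. Treat the first run as inconclusive. Weak complexes can separate even in short spins, and precise counting cannot reveal where a released RNA started.
2. Keeping cycloheximide present, expose cells to 0, 0.5, 1, 2 and 3% methanol-free formaldehyde for 10 minutes at room temperature without serum. Retention can require about 2%, well above customary polysome doses. That figure has limited support, so titrate every target.
3. Stop the reaction with 100 mM glycine and wash in cold PBS.
4. Sonicate on ice in detergent buffer, using five 10-second pulses near 30% output. This breaks the toughened cells while leaving polysomes detectable.
5. Clear, filter and fractionate. Before extraction, digest with proteinase K in sarkosyl and EDTA for an hour each at 42°C and 55°C to free the RNA.
6. Divide copies at 40S and heavier by total copies. Adopt the plateau dose, or the strongest that still lyses efficiently. Expect blunter peaks, since choosing for sharpness sacrifices retention.
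7. Verify that partners follow the RNA and eIF3 stays centered on 40S, and confirm without fixative, because cross-linking can trap bystanders. Report comigration only.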